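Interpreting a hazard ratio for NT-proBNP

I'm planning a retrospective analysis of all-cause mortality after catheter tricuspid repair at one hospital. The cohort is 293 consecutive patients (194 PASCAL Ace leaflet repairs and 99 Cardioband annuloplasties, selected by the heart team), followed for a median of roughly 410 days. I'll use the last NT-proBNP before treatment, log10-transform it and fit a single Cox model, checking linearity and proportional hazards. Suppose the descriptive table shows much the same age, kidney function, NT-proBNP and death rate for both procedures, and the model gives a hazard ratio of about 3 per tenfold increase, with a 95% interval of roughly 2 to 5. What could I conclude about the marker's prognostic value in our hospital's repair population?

The cohort pools two procedures chosen by a heart team, so NT-proBNP could in principle be standing in for device group. For that to generate a hazard ratio of 3, one group would need both substantially higher NT-proBNP and substantially higher mortality. Your groups are alike on both, so pooling cannot plausibly explain it. The slope could differ somewhat by device, but the marker reflects cardiac wall stress and heart failure severity before either treatment, and there is little reason for it to predict death after only one. The pooled estimate also describes the mix of patients you asked about.

Provided your model checks hold, you can conclude that pre-treatment NT-proBNP is prognostic for all-cause mortality in your hospital's repair population over roughly the first year or so. A patient at 10,000 pg/mL has about three times the hazard of one at 1,000, plausibly two to five times. That corresponds to about 40% higher hazard per doubling, with an interval of roughly 23% to 62%. Report it as an unadjusted prognostic association.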